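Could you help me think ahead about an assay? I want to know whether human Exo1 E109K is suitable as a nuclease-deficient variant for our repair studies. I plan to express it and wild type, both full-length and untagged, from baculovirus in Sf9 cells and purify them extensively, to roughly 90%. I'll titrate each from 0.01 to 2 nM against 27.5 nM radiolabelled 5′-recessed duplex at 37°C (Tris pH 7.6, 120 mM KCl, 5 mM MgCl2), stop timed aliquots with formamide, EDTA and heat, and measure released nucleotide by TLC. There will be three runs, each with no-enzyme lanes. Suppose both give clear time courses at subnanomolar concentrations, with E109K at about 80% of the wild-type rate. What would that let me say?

Let's start with what this assay assumes. Nucleotide release is a measure suited to purified nucleases, and it relies on the named protein being the one that cuts. TLC can't tell us which enzyme freed the label. Our material is about 10% other protein, from cells containing both insect and baculoviral nucleases, and no-enzyme lanes won't reveal those.

So let's suppose E109K is dead and see what a contaminant must do. At 0.1 nM Exo1, all the impurities together come to roughly 10 pM, assuming similar molecular masses, and any one nuclease would be a fraction of that. It would have to survive extensive purification, turn over perhaps tens to hundreds of times faster than Exo1 on a preferred Exo1 substrate, and happen to land near the wild-type rate. If it were equally present in both preparations, it would have to supply four times the activity of wild-type Exo1 itself. Both are unlikely. A catalytic mutant such as D173A, purified alongside, would test this directly, but our reading doesn't hinge on it.

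We also assume that equal protein means equal active enzyme. Concentration errors and losses during purification could easily create or hide a 20% difference, but hardly the hundredfold or greater defect we want in a nuclease-deficient control.

We could therefore say that E109K retains approximately wild-type exonuclease activity on this substrate under these conditions, and is unsuitable as a nuclease-deficient variant. We shouldn't call 80% a real impairment, or assume its other cellular functions are normal. For the repair studies, we'd use D173A instead.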